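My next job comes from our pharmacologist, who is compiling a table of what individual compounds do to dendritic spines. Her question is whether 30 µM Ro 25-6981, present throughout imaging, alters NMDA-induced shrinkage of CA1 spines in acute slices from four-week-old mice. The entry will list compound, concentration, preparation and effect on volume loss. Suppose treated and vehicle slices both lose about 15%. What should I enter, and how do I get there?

First I should be clear about what the entry claims. Ro 25-6981 causes trouble in these slices when someone takes unchanged shrinkage to mean that GluN2B is unnecessary. The subunit is required, and spines still shrink with the drug halving NMDA receptor current. If she were asking about the subunit, I would reach for conantokin-G. But her table describes compounds at stated concentrations, and the way to learn what this compound does is to compare it with vehicle.

So the ordinary design will do:

1. I'll prepare acute hippocampal slices and assign slices from each mouse to 30 µM Ro 25-6981 or matched vehicle, interleaving the conditions.
2. I'll give both groups the same pretreatment period and keep each solution flowing until imaging finishes.
3. I'll take baseline stacks of clearly resolved CA1 spines, choosing them before I know how they respond.
4. I'll wash in 20 µM NMDA for 3 minutes, then return to those spines over the next hour.
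5. With the treatment labels hidden, I'll divide each spine's final volume by its baseline and convert that to percentage loss.
6. I'll check that the vehicle slices shrank, since otherwise the compound would have had no shrinkage to alter.
7. I'll estimate the difference between drug and vehicle with a confidence interval, allowing for spines that come from the same slice and animal.

If both groups lose about 15% and the interval sits closely around zero, that answers her question, and it is what I would expect of this drug in this tissue. A second antagonist or a genetic deletion could not change that answer.

I'll send her the estimate with this entry: "Ro 25-6981, 30 µM, has no effect on NMDA-induced CA1 spine shrinkage in acute slices from four-week-old mice."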